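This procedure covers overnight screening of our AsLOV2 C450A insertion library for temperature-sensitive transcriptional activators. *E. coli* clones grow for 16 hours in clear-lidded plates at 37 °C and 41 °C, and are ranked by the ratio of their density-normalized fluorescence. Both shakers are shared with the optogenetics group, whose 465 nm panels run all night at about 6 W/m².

1. Keep both plates under opaque, ventilated covers throughout growth. The panels deliver about 350 kJ/m² (6 W/m² × 57,600 s), which can switch hybrids off despite C450A and shaking.
2. Repeat any run left uncovered overnight. Good clones may look inactive at both temperatures and be wrongly rejected.
3. Handle plates normally at readout, because brief room light should have little effect.
4. Retest hits lit and covered for 16 hours at a measured 37 °C, since light sensitivity is not established for every insertion.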